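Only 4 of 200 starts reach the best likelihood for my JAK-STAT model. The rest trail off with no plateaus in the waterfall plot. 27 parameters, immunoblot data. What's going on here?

Most likely the optimizer is stopping before it reaches a minimum. Real local optima show up as steps in a waterfall plot, whereas a smooth tail suggests unfinished runs. Four matching starts are encouraging, but don't yet establish the global optimum.

For a quick diagnosis, tabulate the exit reasons and restart about 20 trailing runs from their endpoints with tighter tolerances. If they improve, they had stalled. I would check these causes in order:

1. The gradients may be inaccurate, especially if runs end on tiny steps while the gradient is still large. Use forward sensitivities instead of finite differences, with a stiff solver at about 1e-8 relative and 1e-10 absolute tolerance. Check the gradient against central differences at a few points.

2. The problem may be badly scaled, which often shows up as runs hitting the iteration limit. Estimate log10 parameters, allow a few thousand iterations, and use a trust-region method such as fides or lsqnonlin.

3. Some parameters may be unidentifiable, since blot scaling factors trade off against initial concentrations. If your four best fits have quite different parameters, you have flat directions. Fix one quantity in each redundant pair, and solve for scaling factors and noise levels analytically through hierarchical optimization.

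4. Many starts may lie where the model barely responds, leaving no gradient to follow. Plot a few poor fits and look for flat or saturated pSTAT curves. If you find them, sample starts from a narrower, plausible range.

Then rerun 100 starts, reusing your original starting points where possible. You want a wider plateau at the best value, within about 0.1 log-likelihood units, and some steps behind it. If the tail persists and your optimizer solves each trust-region step exactly, try the two-dimensional subspace option, which may be less sensitive to errors in an approximate Hessian. It doesn't help every model, so compare best-fit hits per gradient evaluation from the same starts. You can also try perturbing the best fits or using scatter search. If none of these finds anything better and the residuals look sensible, accept the fit and move on to profile likelihoods.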